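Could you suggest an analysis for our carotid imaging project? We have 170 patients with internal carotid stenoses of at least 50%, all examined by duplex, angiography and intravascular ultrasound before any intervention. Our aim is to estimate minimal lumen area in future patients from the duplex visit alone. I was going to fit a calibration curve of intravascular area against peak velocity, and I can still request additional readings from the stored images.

The reading to request is total lesion length. Your proposed curve would tend to underestimate the lumen of long lesions, which show higher velocities at a given area despite their extra resistance. For a 7 mm² opening, expect roughly 2.6 m/s at 12 mm long and 3.2 m/s at 26 mm. The mechanism is unknown and other groups' findings vary, so build in a test.

1. **Define the sample.** Set aside heavy calcification, near-occlusion and contralateral disease of 50% or more. Reserve some eligible patients for validation.

2. **Measure length.** Use the diastolic angiographic projection that displays the greatest extent, and record the full narrowing as L in mm. Avoid pullback lengths, because the probe shifts with every beat.

3. **Collect the other inputs.** Use maximal peak-systolic and end-diastolic velocities (PSV and EDV, m/s) and intravascular minimal area (A, mm²). Don't fill gaps with circular areas from angiographic diameters, which can be almost 50% too small.

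4. **Fit each velocity against L/A.** Compare your coefficients with PSV = 0.31 × L/A + 2.02 and EDV = 0.12 × L/A + 0.63. Label lesions under about 7 mm, where length may not matter, and re-examine that approximate threshold.

5. **Solve for area both ways.** Use A = 0.31 × L/(PSV − 2.02) and A = 0.12 × L/(EDV − 0.63), substituting your fitted values. Each velocity must exceed its intercept, so anticipate losing at least a quarter of cases. Treat near-intercept results as unstable, investigate large discrepancies, and reject anything above the normal distal area.

6. **Validate in the reserved patients.** Adopt the model only if it outperforms your original curve and a plot of error against length is flat.

7. **Repeat with duplex lengths.** Your future use depends on this unvalidated substitution, so also compare independent readers.

Expect considerable scatter, which inversion can magnify. Clinicians will still need other evidence to choose treatment.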